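A hasty reader of filtered genome data might conclude that a fly population has little genetic variety. But if the filter retains only DNA positions read in almost every fly, it has removed much of that variety itself, because positions that differ are the hardest to read. In general, a subset misleads when the route into it depends on the characteristic being estimated.

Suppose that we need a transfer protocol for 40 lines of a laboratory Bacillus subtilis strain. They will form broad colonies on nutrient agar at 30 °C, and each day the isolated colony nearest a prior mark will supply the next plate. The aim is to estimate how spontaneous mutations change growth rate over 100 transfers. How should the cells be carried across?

Here the route into the subset is contact with the loop, and location within a colony may depend on growth, much as readability depends on variation. In E. coli, the region sampled acts as a selection. Centers yield slower, hardier lines than edges, probably because they favor surviving starvation. If Bacillus behaves similarly, center sampling would inflate the decline and edge sampling would conceal some of it. Only parallel lines, sampled each way, would establish that.

The protocol need not wait for that answer. Specify that the entire marked colony be lifted at a fixed age and vortexed in 1 mL of phosphate-buffered saline. Check under a microscope that clumps and chains have dispersed, then promptly spread a dilution of the mixed suspension that gives well-spaced colonies.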